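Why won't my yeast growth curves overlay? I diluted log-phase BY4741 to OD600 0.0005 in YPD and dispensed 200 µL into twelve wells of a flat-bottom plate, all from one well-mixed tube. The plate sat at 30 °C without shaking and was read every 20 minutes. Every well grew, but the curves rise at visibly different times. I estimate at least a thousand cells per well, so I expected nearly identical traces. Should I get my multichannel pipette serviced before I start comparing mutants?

The usual calculation says that a thousand founders give about 3% sampling error, but it accounts only for how many cells arrive and ignores where they land. Yeast sink and bud in place. At your density they form separate microcolonies, and since the reader sees just part of the floor, equal populations can give unequal ODs. A perfect pipette would not cure that.

You need a continuous lawn. Raise the starting OD600 to about 0.01, as measured in a standard spectrophotometer, and keep your 200 µL and 20-minute interval. Leave the shaker off, because simple agitation can clump cells.

That density comes from one laboratory's experience, so check it on your reader. Try 0.003, 0.01 and 0.03 in at least four wells each, and adopt the lowest that gives both overlapping traces and uniform coverage.

After a day, look at the well bottoms. Distinct colonies mean you need more cells, mounds mean more volume or fewer reads, and hollow centers mean gentler, more thorough mixing. Suspect the pipette or evaporation only after excluding those.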